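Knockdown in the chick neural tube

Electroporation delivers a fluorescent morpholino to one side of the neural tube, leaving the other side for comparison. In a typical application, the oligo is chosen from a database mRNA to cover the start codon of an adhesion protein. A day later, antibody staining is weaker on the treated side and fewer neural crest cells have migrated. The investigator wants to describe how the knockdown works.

Locate the target in the genome and check splicing by RT-PCR before describing the oligo as a translation blocker. Weaker staining would follow from either mechanism. A start codon can lie in an internal exon, and an oligo bound there can cause that exon to be skipped. A target straddling two exons can instead cause retention of the intron between them, with only about 12 contiguous bases paired. Support for the latter is limited, so each oligo needs its own test.

Dissect or sort fluorescent tissue treated at the working concentration, because untreated cells dilute the signal. Amplify between the exons bracketing the targeted exon or junction, adding an intronic primer where the intron is long. Skipping shortens the product by one exon, and retention lengthens it by the intron. Accept a longer product only if it is DNase-resistant, dependent on reverse transcriptase and enriched over control-electroporated tissue. Sequence altered products. Because they may be degraded, judge severity by loss of normal product against a reference transcript. Complete the validation with a non-overlapping oligo and splicing checks on close paralogues.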